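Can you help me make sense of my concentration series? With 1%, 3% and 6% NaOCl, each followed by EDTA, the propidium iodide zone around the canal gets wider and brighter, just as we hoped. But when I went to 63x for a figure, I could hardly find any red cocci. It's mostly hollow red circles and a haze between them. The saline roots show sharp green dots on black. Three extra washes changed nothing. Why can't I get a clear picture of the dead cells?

Most likely, the red is stained dentin and there are few dead cells left to photograph. Hypochlorite dissolves bacteria and damages the DNA that PI needs. It also degrades collagen, and EDTA compounds the erosion, leaving porous dentin that probably holds dye. That would give rings, haze and a zone that grows with concentration, so don't report its width or brightness as killing yet.

To check, put sterile dentin through saline and all three treatments, then image it before and after staining at your existing settings and matching depths. Rings that appear only after staining confirm dye binding. Rings present beforehand mean autofluorescence, which narrower emission windows or spectral unmixing can reduce. If only infected roots have rings, suspect DNA from lysed cells and try DNase before staining.

Neither washing nor quenching will undo the erosion. Next time, keep hypochlorite out of the preparation before infection. After treatment, quench it with 5% sodium thiosulfate, limit EDTA to one minute, rinse well and try PI at a half and a quarter of your current concentration. Include an infected, heat-killed root without irrigation to confirm that dead cocci remain visible. Avoid subtracting one background value, since it will differ between groups.

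If the rings persist, count green cells by distance from the canal and culture dentin shavings to confirm killing. For the figure, show treated and sterile roots side by side, ideally with SEM to show whether the tubules are empty.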